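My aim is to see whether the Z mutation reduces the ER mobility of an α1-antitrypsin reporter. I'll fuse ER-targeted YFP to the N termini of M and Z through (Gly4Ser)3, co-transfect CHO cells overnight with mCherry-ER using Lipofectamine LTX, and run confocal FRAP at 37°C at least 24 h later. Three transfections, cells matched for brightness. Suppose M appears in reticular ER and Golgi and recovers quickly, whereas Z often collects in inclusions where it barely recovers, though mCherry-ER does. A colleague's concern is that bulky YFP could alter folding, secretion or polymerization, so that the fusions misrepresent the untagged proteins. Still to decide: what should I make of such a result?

Your colleague's concern is reasonable, since YFP is about half the mass of α1-antitrypsin. To explain your result, though, it would have to immobilize Z while sparing M, which carries the same tag and linker at similar brightness. Mobile M reaching the Golgi argues against serious misfolding or retention caused by the tag. The flexible N-terminal attachment also leaves free the reactive loop and C-terminal region involved in polymerization, and untagged Z is already known to accumulate in ER inclusions. YFP might shift the rates, but it is unlikely to create this contrast.

The other possibility is that an inclusion recovers poorly because it is cut off from any unbleached supply. Recovery of mCherry-ER in the same inclusions largely answers that, because soluble protein can still move into the bleached region.

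I would conclude that the Z mutation markedly reduces the reporter's mobility within inclusions, consistent with a polymer network through which small proteins still diffuse. FRAP alone does not prove polymerization, and Z in reticular ER may remain mobile, so report recovery separately for the two morphologies. The tag is no reason to withhold that conclusion.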